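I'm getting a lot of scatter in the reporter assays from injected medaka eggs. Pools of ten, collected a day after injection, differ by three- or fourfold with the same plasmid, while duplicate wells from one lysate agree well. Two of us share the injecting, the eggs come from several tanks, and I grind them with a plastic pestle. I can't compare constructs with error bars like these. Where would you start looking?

I'd start with how much DNA each egg receives, and where. Your duplicate wells clear the plate reading, and plasmid expression is so mosaic that one or two bright eggs can dominate a pool. If you aren't already doing so, co-inject a Renilla plasmid at about a tenth of the reporter dose and compare ratios, which corrects for much of the variation in both delivery and extraction.

These are the causes I'd work through, likeliest first:

1. Injection volume or placement differs between people and needles. Calibrate each needle with a drop in oil on a stage micrometer, add phenol red, and agree on one site at the one-cell stage. An ef1aA plasmid can give severalfold more whole-egg activity from the yolk than from the cytoplasm, while b-actin gains nothing, so mixing sites can add scatter that even ratios won't remove. Use the cytoplasm for expression in the embryo itself, or test both sites if you're ranking constructs for total yield.

2. Grinding is incomplete. The tough chorion lets eggs slip past a pestle intact. Crush them in about 50 µl of lysis buffer, check that all ten have burst, then top up to a fixed volume and spin. Keep lysates cold and treat them all alike.

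3. Eggs differ in age or quality. Mix eggs from all tanks before dividing them among constructs, incubate at one temperature, and harvest at the same stage. Remove dead or abnormal embryos, since one dud lowers the whole pool.

To tell these apart in one morning, have each person inject the same mix into about 40 eggs from one mixed batch, and assay four pools each. A gap between people points to injection. If raw counts scatter but ratios are tight, normalization has solved it. Regrind the pellets in fresh buffer too, as substantial activity there means poor extraction. If everything is tight, suspect tank or day differences.

For real comparisons, have each person inject every construct, include a reference construct each day, and analyze log ratios across at least three days. If scatter persists, go to pools of 20 and exclude failed injections using a co-injected fluorescent marker on a separate reference plasmid.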